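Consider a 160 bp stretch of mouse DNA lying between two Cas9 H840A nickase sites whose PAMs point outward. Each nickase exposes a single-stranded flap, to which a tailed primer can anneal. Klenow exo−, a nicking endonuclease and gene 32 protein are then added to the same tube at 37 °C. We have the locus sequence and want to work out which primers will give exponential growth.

Exponential growth requires primer B to copy primer A's product, and vice versa. A extends until it meets the opposite Cas9, which Klenow apparently cannot dislodge. Its product therefore lacks B's 16-base flap site. Subtracting those bases leaves only B's 3′ overhang beyond the protospacer, so a whole-primer melting temperature (Tm) can overstate binding by tens of degrees. Gene 32 protein weakens that duplex further. Hence, lengthen each primer inward until its nearest-neighbor Tm(overhang alone) > 50 °C. This cutoff is empirical, and the flap segment needs little tuning.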